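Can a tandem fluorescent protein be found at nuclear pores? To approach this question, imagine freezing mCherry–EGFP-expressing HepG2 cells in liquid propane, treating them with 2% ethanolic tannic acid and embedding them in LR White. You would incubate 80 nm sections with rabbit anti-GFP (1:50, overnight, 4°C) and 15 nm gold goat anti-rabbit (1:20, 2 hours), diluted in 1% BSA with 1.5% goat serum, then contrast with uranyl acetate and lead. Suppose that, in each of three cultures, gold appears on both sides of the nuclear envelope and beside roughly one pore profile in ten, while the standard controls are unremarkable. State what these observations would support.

Gold marks wherever the antibodies have stuck, so the first question is whether they could be sticking to resin or unrelated structures. BSA and goat serum reduce such binding, and the standard controls test for it: omitting the primary antibody reveals stray gold conjugate, while non-expressing cells reveal cross-reaction by the anti-GFP. Background sufficient to explain the pattern would have appeared there too. With those controls unremarkable and the pattern repeated in three cultures, the gold can reasonably be read as the tagged protein.

Labelling beside only one pore in ten is unsurprising, because antibodies reach only epitopes exposed at the section surface. The two antibodies and the particle can place the gold roughly 20–30 nm from its target, which locates the protein to the vicinity of a pore.

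The observations therefore support the presence of the tandem protein, detected through its GFP portion, in both nucleus and cytoplasm and at or near some nuclear pores. This fits passage through the pores, although fixed sections show position rather than movement.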